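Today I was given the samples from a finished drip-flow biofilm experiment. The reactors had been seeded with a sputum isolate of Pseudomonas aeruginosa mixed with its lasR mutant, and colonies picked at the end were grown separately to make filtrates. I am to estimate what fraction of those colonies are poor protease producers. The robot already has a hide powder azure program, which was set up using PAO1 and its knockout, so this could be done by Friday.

Each data point comes from one colony's secreted enzymes acting on whichever protein I offer, so my fraction depends on that protein. Hide can miss a lasR mutant's protease loss in a clinical background even when it works for PAO1. All my colonies share one background, so I could miss nearly every poor producer.

I will score casein and elastin instead. After matching filtrates by harvest OD600, I will load 30 µL onto 6 mm disks on milk agar and measure clearing after 16 hours at 37°C. The same filtrates will go into Elastin-Congo Red, with released dye read at 495 nm against a blank. Parent filtrate dilutions will give relative activities, and each cutoff will sit between the sputum parent and its mutant.

My estimate is the number low on both divided by the number tested. I will repeat borderline and split results and list unresolved ones separately.

Few backgrounds have been examined this way, so I will first confirm that both assays separate the two starting strains.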